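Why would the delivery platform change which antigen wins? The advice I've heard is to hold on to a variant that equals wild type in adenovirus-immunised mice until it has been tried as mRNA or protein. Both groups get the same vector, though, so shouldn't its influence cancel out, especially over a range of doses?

A shared vector can still hide a difference. Variants tied across adenoviral doses can win as mRNA or adjuvanted protein, as established in mice for one HERV-K envelope mutant. Treat other ties as undecided.

The reason is unsettled. Each transduced cell may make enough antigen to swamp the mutation's effect, and dilution mainly reduces the number of such cells. Innate stimulation, a dose ceiling and lack of boosting are other candidates.

Keep your variant and compare it with wild type in about ten mice each, priming and boosting intramuscularly with 1.5 µg of mRNA in lipid nanoparticles.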